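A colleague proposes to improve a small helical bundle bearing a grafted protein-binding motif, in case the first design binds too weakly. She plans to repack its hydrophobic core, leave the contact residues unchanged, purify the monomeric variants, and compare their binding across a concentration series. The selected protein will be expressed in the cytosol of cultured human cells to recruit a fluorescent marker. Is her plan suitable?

Her plan is appropriate. A poorly binding graft meant for oxidizing surroundings would merit a scan of single disulfides, since even a distant pair can greatly improve apparent affinity in a three-helix bundle. Her protein must work in the cytosol, however, where reducing conditions make such bonds unlikely to persist. Core redesign is therefore the right route. She should compare the purified monomers with the parent in reducing buffer, include the natural binder as a positive control, and select on binding instead of melting temperature. Proceed with the repacking.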